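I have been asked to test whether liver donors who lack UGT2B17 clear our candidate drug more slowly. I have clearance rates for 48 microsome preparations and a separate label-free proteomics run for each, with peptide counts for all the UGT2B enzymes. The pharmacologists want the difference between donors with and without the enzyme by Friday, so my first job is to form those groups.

My comparison depends on those labels. With relatives this similar, donors lacking the gene can still yield several unique peptides. A two-peptide rule could dilute my positive group, and requiring zero could empty my negative group.

I will plot each donor's mean exclusive-peptide count against coverage, counting only residues that exclusive peptides cover in some donor. Strong, nearly complete signal means present, while faint, patchy signal means probably absent. I will set ambiguous donors aside and, since the error rates are unknown, genotype representatives before comparing clearance.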